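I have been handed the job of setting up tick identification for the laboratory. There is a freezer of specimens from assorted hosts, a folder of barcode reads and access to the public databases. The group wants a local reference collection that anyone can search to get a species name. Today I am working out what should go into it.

The usual shortcut is to pick one complete mitogenome per species and accept the closest hit, which leaves nothing to contradict a bad label. If my chosen record carries another tick's barcode, that tick will match perfectly under the wrong name, while real members of the named species may go unassigned. Tightening the cutoff would keep the false match.

So I need two assurances. First, is every plausible tick for our hosts and region represented for this marker? I will make a checklist, search synonyms and sequence keyed specimens from the freezer where there are holes.

Second, does each reference belong with its namesakes over the stretch we actually amplify? I will gather several independently identified examples, trim everything to that stretch and inspect a bootstrapped maximum-likelihood tree. Strays stay out until verified, however long they are.

I cannot say how many to expect, and some could be real lineages, so I will log each exclusion. Before anyone uses the collection, I will try it on separate ticks confirmed by morphology and another marker.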